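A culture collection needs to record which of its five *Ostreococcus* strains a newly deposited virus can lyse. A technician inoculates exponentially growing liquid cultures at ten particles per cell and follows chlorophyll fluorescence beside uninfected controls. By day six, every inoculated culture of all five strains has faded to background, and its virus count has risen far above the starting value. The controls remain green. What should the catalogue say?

The catalogue should say that the virus lyses all five strains in liquid culture.

The results that need most care in a host range screen are the negatives. A strain that keeps growing in an inoculated flask may still be cleared by the same virus when embedded in soft agarose, and occasionally the reverse occurs. Poorly susceptible hosts are especially easy to miss in liquid. A screen containing survivors therefore calls for both formats, with the results reported separately.

This screen contains no survivors. Every strain has already lysed, so plates could add no host to the list, and an intact lawn would not undo the lysis seen in a flask.

Proceed with the ordinary analysis. Divide each infected reading by its control reading from the same day, and plot that ratio against time. Express virus production as ln(final concentration / initial concentration). Healthy controls and rising particle counts support infection as the cause of collapse. Enter the five strains as hosts, together with the format, dose, light and temperature used.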